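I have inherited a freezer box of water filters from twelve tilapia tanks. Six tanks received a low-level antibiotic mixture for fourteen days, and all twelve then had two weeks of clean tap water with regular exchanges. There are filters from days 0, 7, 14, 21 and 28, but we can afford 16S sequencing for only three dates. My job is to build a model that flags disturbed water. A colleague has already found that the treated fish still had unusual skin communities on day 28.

Most people would sequence days 0, 14 and 28 and call both later dates disturbed in the treated tanks. The skin result makes that tempting. However, water exchange plausibly removes both drugs and suspended bacteria, and water can resemble controls within a week while skin stays altered. Half my positives could then look like negatives, which would encourage false alarms and the memorising of tanks. Each date needs to earn its label from the water itself.

1. I will sequence all tanks from day 14 first, because the end of exposure offers the best chance of a clear contrast. Day 0 comes next.
2. I will spend the third date on day 21 to test fading. Day 7 would test early detection, but a low dose can take two weeks to show, so its label would start as uncertain.
3. Baselines and controls will be undisturbed. Treated day 14 samples will become disturbed once I confirm divergence. Day 21 provisionally gets "no detectable disturbance", with exposure history in a separate column.
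4. Using training tanks only, I will equalise read depth, calculate Bray–Curtis dissimilarities and run PERMANOVA against same-day controls, permuting whole tanks. Baseline alone is an inadequate reference because untreated tanks drift.
5. I will compare treated-to-control distances with control-to-control and baseline distances. Day 21 becomes disturbed only if excess divergence remains, and an ambiguous set stays out of training.
6. I will hold out one tank per group in rotation and check whether treated scores rise on day 14 and fall on day 21.

With ten training tanks, R² averages 1/(10−1), or about 0.11, by chance, so I must read it alongside significance. The evidence for these timings is thin, and weak power can resemble fading, which is why I am checking our own tanks. Even if the water looks normal, I cannot report that the fish have recovered.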